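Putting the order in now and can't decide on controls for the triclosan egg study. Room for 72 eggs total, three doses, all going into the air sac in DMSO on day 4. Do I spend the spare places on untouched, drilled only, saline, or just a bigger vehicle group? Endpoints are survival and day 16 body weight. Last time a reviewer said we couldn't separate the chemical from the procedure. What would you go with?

I'd use 14 eggs per dose, 18 vehicle controls and 12 untouched. Vehicle versus triclosan isolates the chemical, while untouched versus vehicle shows the combined effect of drilling, injection and DMSO, which answers your reviewer. Vehicle gets extra eggs because every dose is compared with it.

Skip drilled-only and saline. If DMSO has previously caused substantial losses, though, use 12 each for the three doses, vehicle, saline and untouched to separate solvent from injection.

Keep the DMSO volume identical across injected groups, randomise by egg weight and weigh embryos blind. Seal each egg and lay it on its side before injecting the next, since waiting upright may leave the embryo under concentrated DMSO and cause deaths that mimic toxicity. If you can, order about 15% extra and fill the 72 places with live embryos after day-4 candling. These numbers will only detect large survival differences, so make body weight your primary endpoint.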